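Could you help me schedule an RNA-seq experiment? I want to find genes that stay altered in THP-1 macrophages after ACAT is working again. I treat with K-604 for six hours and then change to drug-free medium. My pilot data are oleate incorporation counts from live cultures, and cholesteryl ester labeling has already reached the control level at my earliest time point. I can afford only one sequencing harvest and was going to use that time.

Oleate incorporation reflects both working enzyme and nearby cholesterol, which builds up during inhibition. Your cells could therefore match controls while much of their ACAT remains blocked.

Retime the harvest first. Lyse cultures in 2.5% CHAPS with 1 M KCl before washout and across two hours afterward. Dilute 10 µL into 100 µL of micelles (11.1 mM phosphatidylcholine, 9.3 mM taurocholate, 1.8 mM cholesterol) to swamp substrate differences. Add radiolabeled oleoyl-CoA for ten minutes at 37°C and count TLC-separated cholesteryl ester per mg protein. Provided unwashed samples still show inhibition, sequence when activity levels off at time-matched vehicle values.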